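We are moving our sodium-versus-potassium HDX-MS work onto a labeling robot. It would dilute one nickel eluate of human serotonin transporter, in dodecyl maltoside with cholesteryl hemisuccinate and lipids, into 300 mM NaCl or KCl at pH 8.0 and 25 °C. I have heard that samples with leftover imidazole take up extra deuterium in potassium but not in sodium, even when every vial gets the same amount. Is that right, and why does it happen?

Yes. Several regions exchange more in potassium when the sample contains imidazole, while uptake in sodium stays about the same, so the bias survives subtraction however precisely the robot pipettes. The likeliest culprit is imidazole itself, with leftover sodium or handling perhaps playing a part. What singles out the potassium state remains a puzzle.

Real potassium responses overlap the affected regions, so you cannot filter by position afterward. Dialyze a portion into each salt, load the two as separate stocks, and credit the ions only with the differences that remain.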